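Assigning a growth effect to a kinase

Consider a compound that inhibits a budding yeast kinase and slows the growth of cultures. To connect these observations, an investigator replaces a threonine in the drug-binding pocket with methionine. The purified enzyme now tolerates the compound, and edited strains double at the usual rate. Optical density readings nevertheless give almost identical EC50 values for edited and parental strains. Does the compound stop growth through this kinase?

Matching curves cannot yet answer the question. Gatekeeper substitutions often weaken an enzyme, and normal growth may conceal increased reliance on a second kinase. A compound that inhibits both then meets resistance at one and greater vulnerability at the other, and these effects can cancel.

Begin by measuring drug-free phosphorylation of a separate substrate, normalized to enzyme amount. If activity is low, try other substitutions and keep the most active resistant one. Screen related, coexpressed kinases to identify backups that the compound inhibits.

Next, repeat the curves in independent clones with three additions: a selective backup inhibitor, a backup-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Estimate R = EC50(mutant)/EC50(wild type) from replicate log ratios, with confidence intervals that resolve 1.5-fold shifts.

An R clearly above one for target inhibitors alone supports on-target action. Hypersensitivity to the backup inhibitor, but to neither of the other additions, supports compensation without establishing the drug's target in wild type. This interpretation rests on limited pharmacological evidence, so test whether restoring full activity abolishes the hypersensitivity.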